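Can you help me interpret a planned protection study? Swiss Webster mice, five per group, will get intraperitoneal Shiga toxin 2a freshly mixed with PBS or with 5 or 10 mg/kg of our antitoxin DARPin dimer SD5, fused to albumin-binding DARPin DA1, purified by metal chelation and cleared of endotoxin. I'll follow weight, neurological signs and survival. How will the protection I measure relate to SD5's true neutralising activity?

DARPins are small, rigid domains that fold independently and usually keep their binding when linked together. A dimer alone is quickly filtered by the kidneys, so DA1 keeps it circulating on albumin while SD5 holds the toxin.

Could DA1, or albumin bound to it, obstruct SD5 enough to hide its activity? Assuming a 25 g mouse and a fusion of roughly 50 kDa, your doses supply about 2.5 to 5 nmol. That gives micromolar concentrations in the mixture and initially in the circulation, in vast excess over toxin in an ordinary challenge. For a binder of nanomolar affinity or better, even a tenfold loss would leave nearly all the toxin bound. Obstruction would have to be almost complete, which is unlikely for separate linked domains.

The protection should therefore fairly reflect SD5's ability to neutralise toxin in vivo. Better survival, maintained weight and fewer neurological signs than in the PBS group can be credited to SD5 in its long-lived format. Both doses may protect fully, so report the result as protection against premixed toxin at the doses tested.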